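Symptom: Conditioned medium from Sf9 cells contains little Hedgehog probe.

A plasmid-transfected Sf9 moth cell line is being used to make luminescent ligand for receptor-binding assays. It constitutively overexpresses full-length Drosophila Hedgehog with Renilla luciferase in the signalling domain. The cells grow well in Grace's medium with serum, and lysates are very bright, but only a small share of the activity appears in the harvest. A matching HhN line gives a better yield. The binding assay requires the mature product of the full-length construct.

Possible cause: The cells may have too little cholesterol to mature the protein. Hedgehog cleaves itself in a reaction that attaches cholesterol, and insects must obtain their sterols from outside. Medium that supports good growth can still fall short during overexpression, leaving precursor in the endoplasmic reticulum. It is tempting to blame the membrane anchor and try washing ligand off the cells, but that cannot recover mature protein that was never made.

Remedy: Supply cholesterol ahead of the collection period and throughout it.

1. Set up both lines in complete medium with a water-dispersible cholesterol concentrate at 0, 0.5×, 1× and 2×. A 250× product gives 1× at 4 µL per mL. Add a carrier-only culture where possible, because carriers such as cyclodextrin may alter release.
2. Maintain each dose at every feed, taking five days as a starting point. Change to fresh medium with the same dose and collect for a fixed period, such as 36 hours.
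3. Probe a lysate blot for the signalling domain. Use the product near 56 kDa and precursor near 80 kDa to obtain f = processed/(processed + precursor).
4. Determine R = medium activity/lysate activity, and check health by viability counts or cytoplasmic firefly luciferase. Increases in f and R for the full-length line, without increased HhN release, support the diagnosis.
5. Produce the probe at the lowest dose that brings f to a plateau without harming the cells.
6. Log dose, f and R for each batch. R/f estimates release relative to mature cellular protein if both forms are equally luminescent and only processed protein is released.

Limits: The evidence for supplementation comes from luciferase fusions in fly cells, so confirm the gain in Sf9 before scaling up. Expect little benefit if cleavage is already complete. HhN traffics differently, so its yield is not a target to match. Cleavage also does not establish that the probe is palmitoylated.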